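The method I have been reading about is meant to make hydrogen with light, using a charged dye that works only when clumped together. Concentrated ascorbate is there to supply electrons, but it can dissolve the clumps and stop production, probably by displacing the ions that hold them together. What I take from this is that an ingredient supplied in bulk can do a second job that nobody assigned it.

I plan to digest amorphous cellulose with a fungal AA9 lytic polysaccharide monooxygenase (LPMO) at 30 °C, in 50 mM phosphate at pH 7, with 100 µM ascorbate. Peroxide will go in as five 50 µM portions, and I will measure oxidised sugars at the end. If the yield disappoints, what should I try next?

Like the dye recipe, mine has one ingredient in huge, fixed excess, where minor chemistry can add up to major interference. My bulk ingredient is phosphate, though, since my ascorbate is dilute. It could depress the yield, and I would blame the enzyme preparation. The dye can be rescued by adding another salt, whereas I can simply replace the suspect.

I could not have deduced the details from the dye. Phosphate slows copper reduction roughly tenfold in some LPMOs and makes them fail sooner under peroxide. The slower reduction lowers yield only if re-reduction limits turnover.

So my next run will compare phosphate with 50 mM MOPS at identical pH and temperature. I will take initial rates from complete progress curves, and test for enzyme death by adding fresh enzyme wherever consumption stalls with peroxide remaining. Separately, I will vary ascorbate from 25 to 800 µM. A gap between buffers that widens as ascorbate falls would point to limiting reduction.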